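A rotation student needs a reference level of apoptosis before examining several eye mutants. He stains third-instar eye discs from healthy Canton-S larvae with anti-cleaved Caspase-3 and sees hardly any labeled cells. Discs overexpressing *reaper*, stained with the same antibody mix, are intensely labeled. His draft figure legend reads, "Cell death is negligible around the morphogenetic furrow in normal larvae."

**1. Does the bright control justify his legend?**

No. It shows that the staining worked on induced death. This antibody can pass that test and still underdetect normal death, however many discs he examines.

**2. What should he do before setting his reference level?**

He should stain sibling discs in parallel for Caspase-3 and cleaved Dcp-1 (Asp216, starting at 1:200), keeping the two rabbit antibodies apart. With phalloidin marking the furrow, he should collect confocal stacks and outline the eye field anterior to it on maximum projections. At fixed settings and threshold, his index is Dcp-1-positive pixels divided by total pixels in that outline. Specific signal should almost vanish when *reaper*, *hid* and *grim* are knocked down together in progenitors.

**3. What might he find, and how should he word it?**

Dcp-1 may uncover a band just ahead of the furrow, in which case he reports the marker, location and index. The evidence is slight and varies between labs, so he must check his own controls. A missing band proves neither failed staining nor absent death. He would then write, "Both markers detected little apoptosis under these conditions."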